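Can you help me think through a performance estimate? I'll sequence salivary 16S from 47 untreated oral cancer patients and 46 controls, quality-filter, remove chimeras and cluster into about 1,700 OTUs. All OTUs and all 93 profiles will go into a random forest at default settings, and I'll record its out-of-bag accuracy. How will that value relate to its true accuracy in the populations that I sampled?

The estimate depends on what each tree gets to see. A bootstrap draw from 93 profiles contains roughly 59 distinct people and omits 34. With a typical default of 500 trees, each person is therefore classified by about 180 trees that never trained on them. Each split considers about 41 of the 1,700 OTUs.

With roughly 18 features per person, fitting noise is an obvious concern, and the trees will indeed fit their training samples almost perfectly. However, a chance association among those samples gives no systematic advantage on an omitted person. Noise lowers true accuracy and out-of-bag accuracy together. Inflation would require the omitted labels to influence the model, as happens when OTUs are preselected by diagnosis or settings are tuned against the score. Here all OTUs enter at default settings, and filtering, chimera removal and clustering do not use the labels.

A small bias runs the other way. Omitting a person leaves their class slightly underrepresented, shifting its expected training share by about half a percentage point, and their vote uses only about a third of the forest. Both effects mainly change borderline calls. They might cost a few points of accuracy if the signal is weak, and less if it is strong.

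Sampling uncertainty is probably larger. At an accuracy of 80%, the binomial standard error for 93 people is about four percentage points, giving a rough 95% interval of eight points either way. Adding trees steadies the votes but cannot shrink that uncertainty.

The out-of-bag value should therefore be an approximately unbiased, perhaps slightly pessimistic, estimate of accuracy on new patients and controls drawn from the same populations, processed the same way and mixed in similar proportions. It could miss in either direction by roughly eight to ten points, but the large number of OTUs will not systematically inflate it.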